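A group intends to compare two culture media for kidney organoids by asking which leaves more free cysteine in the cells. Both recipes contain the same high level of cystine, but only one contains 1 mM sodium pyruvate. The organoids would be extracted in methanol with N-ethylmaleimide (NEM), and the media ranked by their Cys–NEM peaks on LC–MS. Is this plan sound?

Start with how the peak forms. NEM traps free cysteine irreversibly, so any adduct that reverses during handling gives up cysteine to it. With complete trapping:

Cys–NEM = free cysteine + cysteine released during handling.

Equal sums need not have equal first terms, so the peak represents chemically available cysteine.

Next, ask whether the second term could differ. In bile duct cancer cells with high cystine uptake, pyruvate binds cysteine as 2MTDC, an adduct that NEM extraction depletes. In organoids this is a risk to check. The simplest precaution is to match pyruvate.

If the recipes are fixed, extract parallel samples with NEM and with plain 80% methanol. The plain extract retains more 2MTDC and serves for triose phosphates, but cannot quantify cysteine. Pass a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents to calibrate the lost adduct signal. Then:

Bound share ≈ NEM-labile 2MTDC, in cysteine equivalents ÷ Cys–NEM.

Cysteine's irreversible triose phosphate conjugates cannot replace this estimate, because they also depend on glucose metabolism and export.

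If the share is small, rank the media by available cysteine. If it is substantial and unequal, report 2MTDC separately and withhold the free cysteine ranking.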